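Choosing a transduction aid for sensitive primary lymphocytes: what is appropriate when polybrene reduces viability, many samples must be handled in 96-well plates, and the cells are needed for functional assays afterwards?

I'd use RetroNectin. It brings cells and vector together on the plastic, is gentle on lymphocytes, and largely stays behind when you move them. Plates can also be coated in batches.

Coat non-tissue-culture-treated, flat-bottom plates with 50 µL per well at 20 µg/mL in PBS overnight at 4°C. Block with 2% BSA for 30 minutes and rinse. Add vector and spin at 1,000 to 2,000 g for two hours at 32°C in sealed carriers, or incubate for four to six hours at 37°C. Then add 50,000 to 100,000 activated cells per well with their cytokines, which spares them the spin. Move them to fresh medium and uncoated wells after about 24 hours.

The envelope could change my choice. RetroNectin works best with RD114, GALV and BaEV pseudotypes. For VSV-G lentivirus in T cells, I'd choose LentiBOOST, starting at 1:100, which simply goes into the master mix. If coating is too laborious, Vectofusin-1 at 10 µg/mL suits the first three envelopes, freshly premixed with vector in serum-free medium. Protamine sulfate at 4 to 10 µg/mL is the budget option, though often less effective.

For NK cells with BaEV, I'd instead try medium thickened with methylcellulose to a final 3 centipoise, checked by viscometer, washing after 24 hours. It needs no coating, is gentle on viability and killing, and can beat commercial enhancers, perhaps by prolonging receptor contact. It's less established, especially for T cells.

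Pilot your top two on two donors, including enhancer-only controls in the functional assay, and compare live transduced cell yields. Fill the edge wells with PBS to limit evaporation, and allow at least three days after washing before testing function.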